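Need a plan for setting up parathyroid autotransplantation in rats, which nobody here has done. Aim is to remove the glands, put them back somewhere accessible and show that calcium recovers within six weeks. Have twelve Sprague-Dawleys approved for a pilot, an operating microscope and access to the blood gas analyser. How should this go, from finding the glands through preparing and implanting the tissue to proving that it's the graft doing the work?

I'd implant both glands into a marked muscle pocket, then excise it at six weeks to show that calcium falls again.

1. Practise on carcasses, confirming your identification histologically. Rats have two glands, about 1 mm across, usually pale spots on the upper lateral thyroid.
2. Allocate six rats to grafting, four to removal alone and two to sham surgery. Measure baseline ionized calcium, using balanced heparin and minimal air exposure.
3. Through a midline incision, excise each gland with a sliver of thyroid, sparing the recurrent laryngeal nerves.
4. Halve the glands in cold saline and implant within 15 minutes into a bloodless pocket in biceps femoris. Close with nonabsorbable suture as a marker. Sternomastoid saves an incision but complicates removal.
5. Measure calcium daily for three days, then weekly. Expect a fall from about 1.3 to below 1.0 mmol/L, with recovery over two to four weeks. No fall suggests missed or accessory tissue.
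6. Watch for tetany and have calcium gluconate rescue approved. Keep dietary calcium constant, since supplements can mask failure.
7. Excise the graft with a muscle margin, measuring calcium and PTH beforehand and 24 to 48 hours later. Stain it for PTH.

Check that your approval covers the second surgery. If not, rely on graft histology and persistently low calcium in ungrafted controls.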